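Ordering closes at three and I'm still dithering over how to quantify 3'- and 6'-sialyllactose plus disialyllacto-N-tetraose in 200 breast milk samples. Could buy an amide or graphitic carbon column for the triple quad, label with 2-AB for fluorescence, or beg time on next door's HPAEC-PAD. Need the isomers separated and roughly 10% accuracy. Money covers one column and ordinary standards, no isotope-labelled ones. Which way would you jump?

Buy the amide column for the triple quad. It separates 3'- and 6'-sialyllactose without labelling, and retention is usually steadier than on graphitic carbon over 200 samples. Order a 2.1 × 150 mm, sub-2 µm column, all three standards and ammonium formate if you need it.

- Dilute 50 µL of milk with water, spin off the fat and precipitate protein with two volumes of cold ethanol. Dilute to roughly 100-fold overall, matching the starting mobile phase.
- Try 80 to 50% acetonitrile over 20 minutes with 10 mM ammonium formate, at 0.3 mL/min and 50 °C, flattening the gradient around the isomers.
- In negative mode, start with 632 to 290 for both sialyllactoses and doubly charged 644 to 290 for disialyllacto-N-tetraose. Divert lactose to waste.
- Calibrate by standard addition to pooled milk, and inject a pooled QC every ten samples.

Suppression is the main threat to 10% accuracy, so check spike recovery in six different milks first, and dilute further if it falls outside 90 to 110%. Correct the standards for salt and water content.

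If recoveries still vary, beg the HPAEC-PAD time, which avoids suppression altogether. Labelling with 2-AB also works on the same amide column, but adds a lot of preparation.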